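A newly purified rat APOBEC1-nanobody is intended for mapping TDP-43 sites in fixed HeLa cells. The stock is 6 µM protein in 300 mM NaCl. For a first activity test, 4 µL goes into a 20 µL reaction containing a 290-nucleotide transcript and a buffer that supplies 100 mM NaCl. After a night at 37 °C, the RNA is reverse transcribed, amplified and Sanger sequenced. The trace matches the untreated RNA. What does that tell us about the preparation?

The answer follows from how a peak is made.

1. Each deaminated C becomes U and is read as T on the sense strand. The edited fraction is therefore approximately f = T/(C+T), using peak heights.

2. Noise hides values below roughly 5–10%. Even a good preparation reaches only about 25% overnight, so a three- to fivefold loss of yield can produce a blank.

3. Yield depends strongly on conditions. Expect no visible editing at 75 mM NaCl or at 25 °C. Salt may weaken RNA binding, although that explanation is untested, and activity inside cells does not predict how purified protein behaves.

4. Salt adds up across ingredients: final concentration = Σ(stock concentration × added volume)/reaction volume. Here it is 100 + 300 × 4/20 = 160 mM. Active and dead protein would both be expected to give this trace.

5. Removing the buffer's salt still leaves 60 mM, and adding more enzyme raises it. The stock must be concentrated. At 24 µM, 1 µL gives 1.2 µM enzyme and 15 mM NaCl. Count the other ingredients and top up to about 20 mM.

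6. Repeat with 0.1 µM RNA, 20 mM Tris pH 7.5, 5 mM DTT and RNase inhibitor for 16 hours at 37 °C. Calculate f at unpaired cytosines following A or U, comparing with a no-enzyme reaction.

7. Because the inhibition is reversible, it can control timing in the HeLa cells. Bind and wash in PBS on ice, rinse twice in cold low-salt buffer, and warm to 37 °C overnight in that buffer. Editing then begins after the excess fusion has gone.

The numbers derive from a single fusion and substrate, and results elsewhere are mixed. Locate your own threshold by running 20, 50, 75 and 150 mM NaCl in parallel.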